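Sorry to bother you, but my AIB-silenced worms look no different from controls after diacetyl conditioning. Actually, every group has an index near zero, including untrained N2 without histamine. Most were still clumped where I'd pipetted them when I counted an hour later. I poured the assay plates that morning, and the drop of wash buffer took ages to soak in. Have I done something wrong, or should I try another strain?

Keep your strain. Wet plates most likely trapped the worms in the drop, which is common and fixable. Since untrained N2 failed too, this says nothing about AIB yet.

1. Pour plates a day or two ahead, then dry them uncovered for about 30 minutes. A test drop should vanish within minutes.
2. Wash worms three times, since leftover bacteria encourage clumping.
3. Spot 100 to 200 in under 10 µL, wick with a tissue corner, and gently spread them.
4. Test untrained N2 alone against 1 µL of 1:1,000 diacetyl, keeping azide at the odor and control spots only.

Resume conditioning once the index reaches about 0.7. If worms disperse but show no preference, make fresh diacetyl. If they stay put, remake the buffer and shorten the washes.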